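Fibroblasts given carbon-13 galactose reportedly make much more labelled lipid in 25 mM glucose than in low glucose. Cutting glucose to favour the tracer backfires, probably because the cells depend on it for the energy and materials to build those lipids.

Nematodes are given auxin to destroy a tagged protein. At high doses from ethanol stocks, it also thins their bacterial food, though whether solvent or acid is responsible is unknown. Hunger may then pass for protein loss. In each case, the arrangements for delivering a substance disturb the recipient's upkeep.

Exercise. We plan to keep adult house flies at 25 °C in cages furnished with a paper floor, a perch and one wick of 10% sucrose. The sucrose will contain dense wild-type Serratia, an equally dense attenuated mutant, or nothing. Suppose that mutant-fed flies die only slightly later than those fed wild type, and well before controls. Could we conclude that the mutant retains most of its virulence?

Solution. The dose arrives through the flies' only drink. When dosing interferes with a basic supply, treated animals bear two burdens and the treatment is blamed for both. Offering one wick forces uptake, as cutting glucose is meant to, and it spares the controls, as auxin-free plates do. The mutant could therefore look harmful largely because its hosts lack clean water, and the conclusion would be premature.

In Aedes mosquitoes, such feeding does mix water restriction with infection. Separate water can lengthen median survival by a few days with wild type but nearly two weeks with an attenuated mutant. The reason is unsettled, and flies need their own test.

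Give all three treatments a separate sterile water feeder, renewed daily, and retain matched cages without it. Count gut bacteria at 24 to 48 hours and again later. Longer life with similar loads would suggest water stress, whereas longer life with lower loads could reflect reduced exposure or clearance.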